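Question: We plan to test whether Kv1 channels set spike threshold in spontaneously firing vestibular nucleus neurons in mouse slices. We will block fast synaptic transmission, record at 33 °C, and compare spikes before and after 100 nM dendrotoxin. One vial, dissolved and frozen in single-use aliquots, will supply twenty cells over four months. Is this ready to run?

Best answer: Look at how long that one solution has to last. Biological molecules can go on changing after preparation, sometimes even in the cold, so the longer they wait, the less of the original may remain.

Biochemists meet this when they use one protein to fish another out of a cell extract. A shortened version can degrade during hours of cold incubation, possibly through the cell's protein disposal machinery, and its disappearance looks like a failure to bind.

Your equivalent would be a weakened blocker that looks like an unimportant channel. Later cells would pull the average effect towards zero, and recording more of them wouldn't help.

Dendrotoxin may lose potency within weeks despite recommended preparation and freezing. The evidence is thin and the cause unknown, but single-use aliquots don't rule it out. Before starting, arrange to replace the stock about every four weeks, and log its age for each cell. Before believing any null result, put that batch through the same perfusion system onto Purkinje cells, where it should increase spontaneous inhibitory currents.

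Also prepare for a small effect. Threshold falls only about 1.5 to 4 mV in cerebellar nuclear neurons, though yours may differ. Restore the control interspike voltage with steady current, then average at least 50 spikes per condition.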